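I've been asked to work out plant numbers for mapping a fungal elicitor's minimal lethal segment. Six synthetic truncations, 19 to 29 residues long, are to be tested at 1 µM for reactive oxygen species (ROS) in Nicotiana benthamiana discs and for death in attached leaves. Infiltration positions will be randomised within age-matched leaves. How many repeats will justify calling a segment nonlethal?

Variation with leaf age and position is already handled by the matching and randomisation.

Every repeat, though, would present the sequence in the same stripped-down form. Replication reduces chance error but preserves any handicap built into the material, and a fragment cut loose from its protein may have one, perhaps a short lifetime or an unsuitable conformation.

If my six peptides are affected, more plants would only make me more confident of an overlong minimum. Their ROS activity wouldn't protect me. In one fungal elicitor family, a free peptide can be ROS-positive and nonlethal while the identical segment kills at 1 µM attached to His-tagged maltose-binding protein (MBP).

No number of peptide negatives is enough, then. I'll keep the peptides for the discs and schedule cloning and nickel purification of His-MBP fusions before sowing. Then I'll book three independent batches of plants, scored on days two to five, with space on each leaf for MBP and the full-length fusion. A segment gets called nonlethal at that dose only if its fusion has the right mass and repeatedly matches MBP while a longer fusion kills.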